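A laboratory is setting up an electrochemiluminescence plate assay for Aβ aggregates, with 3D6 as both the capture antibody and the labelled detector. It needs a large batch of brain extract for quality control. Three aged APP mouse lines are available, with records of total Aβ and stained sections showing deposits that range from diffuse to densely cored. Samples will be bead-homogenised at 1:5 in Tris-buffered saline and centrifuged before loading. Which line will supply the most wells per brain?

Fix the spin force before choosing the line, because it determines which aggregates reach the plate.

To see why, divide the brain's aggregates into three pools. Let S be those that remain soluble at 100,000 g, D the diffuse deposits and K the dense cores. Ignoring monomer, total Aβ is roughly S + D + K.

Homogenisation probably disperses some fraction f of D into fragments that stay suspended at 16,000 g, while K mostly sediments. Those fragments carry many 3D6 epitopes, so they register by electrochemiluminescence just as they would in an ELISA. Treating assay response as roughly equal across pools, the supernatant concentrations are:

C16 ≈ S + fD

C100 ≈ S

K can dominate total Aβ yet appears in neither expression. Rapid aggregation can also reduce S while building D. A line with loose deposits can thus come first at 16,000 g and last at 100,000 g. Subtracting and dividing gives the sedimentable share, fD/(S + fD) ≈ 1 − C100/C16.

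The procedure follows from this.

1. Set the spin, for example one hour at 16,000 g and 4 °C, and keep the buffer and homogenisation constant.
2. Shortlist tissue rich in diffuse deposits for 16,000 g, or dense-plaque lines for 100,000 g.
3. Split each candidate's 16,000 g supernatant, spin one part at 100,000 g and assay both in dilution series. Calculate the share.
4. Rank the lines at your chosen force by supernatant volume multiplied by the dilution factor that reaches your target signal.
5. If you use a 16,000 g extract with a high share, treat it as a suspension. Avoid further clarification, mix while dispensing, compare the first and last aliquots, and check that signal survives freezing.
6. Repeat the pilot if the antibody changes, since antibodies differ in how well they recognise diffuse material.

The evidence for reversal is narrow, and plaque release is a plausible explanation rather than a proven one, so trust the pilot over the prediction. Test long-term storage separately.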